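Less tag cleavage means less recycling, a yeast researcher would assume, when following tagged membranes into the cell's digestive vacuole. But the reducing agent DTT, which stimulates this traffic, probably also slows the cleaving enzymes, leaving delivered cargo uncounted.

Similarly, microscopists recognize lipid droplets inside lysosomes with a reporter that changes colour in acid. Driving droplets into these compartments can make them less acidic, probably hiding some arrivals. Each treatment seems to disturb a step on which its own detection relies.

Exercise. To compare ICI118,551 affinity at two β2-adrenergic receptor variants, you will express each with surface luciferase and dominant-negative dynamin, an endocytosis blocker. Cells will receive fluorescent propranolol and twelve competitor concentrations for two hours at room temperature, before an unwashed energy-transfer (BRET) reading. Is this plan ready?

Solution. Detection again relies on something the treated cells control, so a cellular response can distort it. Surface receptor supply corresponds to cleavage or acidity, although this error runs the other way. Low ICI118,551 concentrations elevate β2 BRET, possibly by increasing that supply. If the variants respond unequally, their fits could suggest a false affinity difference.

Because the rise occurs despite the dynamin mutant, move both two-hour incubations onto ice. This removes the hump for the ordinary receptor and should for the variants, but inspect each curve before fitting. Check that longer incubation leaves each IC50 unchanged, and calculate Ki using each variant's tracer Kd, also measured on ice.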